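How many things does one alteration remove? Immunologists deplete Sec22b to stop deliveries from the endoplasmic reticulum, but compartments holding the enzyme IRAP can vanish too, possibly through misrouting. Since IRAP itself supports antigen presentation, the deliveries may receive undue credit.

Biochemists replace phosphorylation sites with alanine, but can also loosen a partner bound nearby, probably because it touches those residues. Phosphorylation then seems more essential than it is. In both cases, two losses are read as one.

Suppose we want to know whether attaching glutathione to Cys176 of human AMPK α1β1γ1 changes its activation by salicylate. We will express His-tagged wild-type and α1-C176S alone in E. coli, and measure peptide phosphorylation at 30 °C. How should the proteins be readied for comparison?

The control removes a residue to abolish one function, and anything else depending on that residue will go too. The intended loss is the attachment site. The counterpart of IRAP, which analogy could not identify, is a phosphate on β1-Ser108 that stabilises the drug pocket. Without it, the mutant should respond weakly, inflating glutathione's apparent role.

On limited evidence, wild-type emerges about 60% autophosphorylated there, whereas C176S has no detectable phosphate, yet remains activatable. Incubate both with CaMKK2 and MgATP until pThr172 and pSer108 plateau. Confirm matching occupancy, preferably by mass spectrometry, and only then add glutathione.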